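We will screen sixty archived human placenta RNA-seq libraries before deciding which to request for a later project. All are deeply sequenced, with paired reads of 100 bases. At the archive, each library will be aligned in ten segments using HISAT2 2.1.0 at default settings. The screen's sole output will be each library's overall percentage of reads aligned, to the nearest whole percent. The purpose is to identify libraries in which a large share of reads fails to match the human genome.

Segmented alignment will be used as proposed. It becomes a concern when an analysis relies on which reads map uniquely. In data of this type, running HISAT2 on roughly 8–32 segments turns some multimapped reads into reportedly unique ones. Unique reads increase by 1–2% and secondary alignments decrease by up to about one in ten, without that signifying a more accurate result. Work that depends on those categories calls for unsegmented samples or a demonstration that its findings are preserved.

This screen reports only the overall percentage aligned. A read contributes to that figure whether it has one placement or several, and segmentation moves the figure by under 0.1 percentage point. That is well below our reporting precision and cannot make a poorly aligning library look sound. We will therefore schedule no unsegmented comparison and leave the aligner's settings alone.

The procedure will be as follows.

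1. Each library will be divided into ten segments, with mates kept together and every pair included exactly once.
2. All segments will be aligned with the same program version, human index and options.
3. Job logs will be checked for completion, and the segment input totals will be reconciled with the library total. Failed jobs will be rerun.
4. For each segment, we will record the number of input reads and the number with at least one alignment. Each mate will count as one read, however many placements it receives.
5. The library's rate will be calculated as 100 × (sum of aligned reads)/(sum of input reads), so that segments of unequal size receive the proper weight.
6. Rates will be rounded to the nearest whole percent and tabulated for all sixty libraries.

Libraries with markedly low rates will be flagged for inspection, and the remainder will be requested on the strength of the segmented estimates.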